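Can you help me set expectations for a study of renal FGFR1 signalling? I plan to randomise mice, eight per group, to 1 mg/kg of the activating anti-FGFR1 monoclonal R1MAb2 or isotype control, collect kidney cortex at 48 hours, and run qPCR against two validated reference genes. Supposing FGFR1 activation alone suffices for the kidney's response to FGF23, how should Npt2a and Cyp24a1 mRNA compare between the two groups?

FGF23 signals through FGF receptors paired with Klotho, and the kidney expresses FGFR3 and FGFR4 as well as FGFR1, so it is natural to ask whether the antibody could activate those too. That would require it to bind them. R1MAb2 is a monoclonal directed at FGFR1, and its recognition depends on its epitope, whereas Klotho helps the natural ligand dock. Klotho's presence gives no particular reason to expect broader antibody binding, and activating those receptors would push these transcripts the same way in any case. The prediction stands.

If FGFR1 activation suffices, Npt2a (Slc34a1) mRNA should be lower and Cyp24a1 mRNA higher in the R1MAb2 group than in isotype controls. These changes correspond to less proximal tubular phosphate reabsorption and more vitamin D breakdown. As a rough expectation, Npt2a might fall modestly, perhaps by up to half, since much of its regulation occurs at the protein level, while the highly inducible Cyp24a1 could rise severalfold. An IgG persists for days, so 48 hours is a reasonable time to see both.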